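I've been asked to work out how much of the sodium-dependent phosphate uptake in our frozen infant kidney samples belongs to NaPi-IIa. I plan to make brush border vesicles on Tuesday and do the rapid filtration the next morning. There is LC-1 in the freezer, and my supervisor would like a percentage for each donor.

These kidneys are human, which changes my choice of inhibitor. LC-1 blocks every SLC34 transporter, and in such vesicles it removes roughly 20–40 percentage points more uptake than NaPi-IIa-selective BAY-767. Alone, it would probably make my percentages too high.

I'll split each donor's vesicles among vehicle and the two compounds (100 µM each, 1% DMSO throughout), then calculate percent inhibition of NaCl-minus-KCl uptake. This approach lacks independent validation in humans. Assuming BAY-767 stays selective at that concentration, I'll report its figure as NaPi-IIa's minimum share, with LC-1's as estimated total SLC34 activity.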